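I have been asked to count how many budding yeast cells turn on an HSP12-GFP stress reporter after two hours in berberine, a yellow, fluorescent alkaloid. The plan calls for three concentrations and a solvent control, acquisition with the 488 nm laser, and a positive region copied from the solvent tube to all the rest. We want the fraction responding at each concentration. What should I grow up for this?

I need the untagged parent too. Trans-Ned 19, another fluorescent compound, raises GFP-channel signal in mouse CD4+ T cells even without its UV excitation. That could be the compound's light or increased cellular autofluorescence. If berberine brightens yeast, nonresponders pushed into my fixed region will count as stressed.

I'll run the parent with solvent and top-dose berberine, handled like my samples, against the solvent boundary. If they match, that boundary stays. If treated cells shift or spill over, I'll try drawing each concentration's boundary on parent cells given that concentration. I'm starting both strains tonight.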